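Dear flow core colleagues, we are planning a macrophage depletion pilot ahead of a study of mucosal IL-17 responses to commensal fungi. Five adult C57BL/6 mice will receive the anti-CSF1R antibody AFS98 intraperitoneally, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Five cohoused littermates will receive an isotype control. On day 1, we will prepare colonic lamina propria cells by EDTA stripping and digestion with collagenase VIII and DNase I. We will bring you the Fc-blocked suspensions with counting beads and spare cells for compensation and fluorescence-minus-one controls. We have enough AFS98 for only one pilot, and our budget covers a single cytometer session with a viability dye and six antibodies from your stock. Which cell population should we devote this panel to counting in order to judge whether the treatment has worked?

Your later experiment depends on losing the macrophages that sample fungi in the colonic mucosa, so I want the count to reflect those cells. Mature lamina propria macrophages depend strongly on CSF1R, whereas newly arrived Ly6C-high monocytes depend on it much less. A total myeloid count would mix the two with eosinophils, neutrophils and dendritic cells, and could hide a good depletion.

I next wonder whether treated cells could vanish from a gate while remaining in the tissue. AFS98 will still be occupying CSF1R a day after the last dose, so weak CD115 staining could simply mean masking or internalization. That rules out CD115 as our marker. The injected antibody also has an Fc region, which makes me pause over CD64, itself an Fc receptor. However, rat IgG2a should bind it relatively weakly, and your isotype group receives a comparable Fc load. Ordinary Fc block targets CD16 and CD32, so I expect CD64 to remain usable.

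Blocking CSF1R also removes a maturation signal, so surviving macrophages might stain somewhat less brightly for CD64. Having CX3CR1 alongside it would help me recognize them, and it ties the count to the population implicated in antifungal IL-17 responses. I would not use CX3CR1 alone, because some dendritic cells express it at intermediate levels. F4/80 is less attractive because colonic eosinophils carry it too.

Collagenase can trim surface markers, but both groups get the same digestion, and the controls will show whether staining survives. Percentages could mislead if other cells move in, which your beads address by giving absolute numbers. Digestion yield will still vary, though I expect five mice per group to reveal the large loss you would need.

I would devote the panel to mature colonic macrophages, using CD45, CD11b, CD64, CX3CR1, Ly6C and MHC class II. We would count live single cells that are low for Ly6C and positive for the other five, and report the number per colon against the isotype group. My one precaution is to check that an emptier gate has not been matched by a buildup of CD64-dim, CX3CR1-high cells beside it. With that, I am confident this is the right readout for your pilot.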